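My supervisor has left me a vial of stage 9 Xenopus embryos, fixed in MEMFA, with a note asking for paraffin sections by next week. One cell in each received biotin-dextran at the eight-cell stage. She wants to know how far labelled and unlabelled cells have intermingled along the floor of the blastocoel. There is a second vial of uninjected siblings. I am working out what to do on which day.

The blastocoel floor is made of yolky cells, so keeping yolk on the slide is my priority. I nearly pencilled in 30 minutes of xylene, reasoning that the embryos are little and that overclearing causes brittleness. That would be choosing by diameter when I should be thinking about contents. For these stages, a night in xylene is said to yield better sections. It would make sense if yolk released its alcohol slowly, because a single hour in wax could hardly compensate, though that mechanism has not been tested.

So the first day is for the 24-hour soak in 70% ethanol. On the second, I will do an hour each of absolute ethanol and absolute isopropanol, then start **12–16 hours of pure xylene** as I leave. The third morning is for an hour in 65°C paraffin and embedding, followed by cutting at 8 μm.

The tracer should survive this. Still, I am relying on one group's impression of an improvement, so the siblings go first, and I want to see their roofs whole and their yolk in place. If the cores fall out, I will investigate underprocessing before taking any time off the xylene.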